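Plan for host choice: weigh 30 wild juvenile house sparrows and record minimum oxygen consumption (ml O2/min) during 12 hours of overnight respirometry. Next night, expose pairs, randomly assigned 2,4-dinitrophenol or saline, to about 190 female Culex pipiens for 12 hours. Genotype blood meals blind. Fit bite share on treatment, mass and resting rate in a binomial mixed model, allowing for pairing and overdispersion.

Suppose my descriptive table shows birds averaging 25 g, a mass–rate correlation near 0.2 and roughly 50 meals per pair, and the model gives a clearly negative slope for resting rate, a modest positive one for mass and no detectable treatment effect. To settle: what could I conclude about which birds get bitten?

Bite share compares two birds in one cage, so the slopes describe how differences between partners relate to feeding. Replication comes from the 15 pairs. The roughly 750 meals sharpen each pair's share, and allowing for pairing and overdispersion keeps me from treating them as independent tests of bird traits.

Larger birds generally use more oxygen, so could the opposite slopes come from fitting two overlapping predictors? That would need a strong correlation. At 0.2, they share about 4% of their variance and standard errors grow by only about 2%, so the model can separate them. Oxygen use is also recorded per bird, so I have not built in a relationship by dividing by mass.

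Resting rate was measured the night before the trial and describes each bird's baseline. Treatment was randomised and is in the model, so it is an unlikely explanation for either slope. Mass and baseline rate were only observed, which makes their slopes associations.

I could conclude that, within a pair and at a given mass, the juvenile with the lower resting metabolic rate receives more of the Culex pipiens bites. At a given resting rate, the heavier bird receives modestly more. Dinitrophenol made no detectable difference, although 15 pairs could miss a small effect.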